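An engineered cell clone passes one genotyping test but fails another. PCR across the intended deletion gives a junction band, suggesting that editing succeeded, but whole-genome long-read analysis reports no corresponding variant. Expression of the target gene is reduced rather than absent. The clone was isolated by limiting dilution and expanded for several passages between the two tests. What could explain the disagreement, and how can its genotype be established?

My best bet is that the culture contains both deleted and undeleted alleles, most likely because it is a mixed population. Junction PCR can detect a deletion in a tiny fraction of cells, whereas a genome-wide caller usually ignores it. Limiting dilution doesn't guarantee a single founder, editing can continue after the first division, and unedited cells may take over during passaging.

The other main possibility is a true heterozygote, or one edited copy in an aneuploid line, that the caller missed through low depth or filtering. This fits reduced expression well. Less often, the excised fragment has reinserted elsewhere or the locus has rearranged, or the band comes from mispriming or carryover.

Look at the existing reads in IGV first, including split and clipped reads at both cut sites. Junction reads at a third to a half of local depth point to a missed call, so rerun with relaxed filters. If the deletion exceeds about 50 kb and you used Sniffles2, its coverage filter can reject a real heterozygote, so try --long-del-coverage 1.5 and check any new call against the drop in depth. Few or no junction reads, despite good coverage, suggest a minor population. Also inspect the apparently intact alleles for small indels and inversions, which can disrupt the gene without deleting it.

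Next, test the earliest frozen stock and the DNA that was sequenced side by side, with parental and no-template controls. Run the junction PCR and Sanger sequence its product, then run separate PCRs inside the deletion and across each cut site. Measure copy number by ddPCR or qPCR against a stable reference locus. In a diploid line, a steady single copy indicates heterozygosity, while a value rising towards two with passage indicates overgrowth. Two copies with an abundant junction suggest reinsertion or duplication.

Subcloning settles it. Sort single cells from the earliest stock and genotype 20 or so colonies. A mixture gives different genotypes, whereas a heterozygote gives both junction and internal products in every colony. Retarget the remaining allele if necessary, and confirm any knockout at the protein level, since a deleted allele can still produce RNA. If you only ever recover heterozygotes, the gene may be essential, and an inducible knockout or degron would suit better.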